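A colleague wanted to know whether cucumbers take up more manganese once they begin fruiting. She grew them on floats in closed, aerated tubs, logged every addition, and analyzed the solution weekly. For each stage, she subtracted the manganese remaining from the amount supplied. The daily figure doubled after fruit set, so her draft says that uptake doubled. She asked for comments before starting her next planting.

The subtraction shows that manganese left the solution twice as fast, but it cannot show that the cucumbers received it. Anywhere from none to more than half of depleted manganese may be absent from the plants, even when other nutrients balance. That share can also change with growth stage, so it could explain much of her increase. Why it varies is not established.

For now, she should present both figures as upper limits and withdraw the claim of doubling. No standard correction would rescue the comparison.

In the next planting, she should harvest representative plants at the start and end of each stage. Young leaves, mature leaves, stems, fruit and roots should be dried, weighed and analyzed separately. Plant content is the sum of dry mass times concentration, and daily uptake is the gain in content divided by the days elapsed.

She can then compare each tub's estimated gain with its depletion. Any difference should be reported as unaccounted for. Crediting it to the roots would be a mistake, because their measured content is already included.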